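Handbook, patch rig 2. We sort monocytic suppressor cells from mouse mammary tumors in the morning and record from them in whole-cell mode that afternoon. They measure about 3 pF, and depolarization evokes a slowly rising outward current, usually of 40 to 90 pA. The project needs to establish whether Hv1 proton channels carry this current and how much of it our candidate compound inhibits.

Record leak-corrected ramps, and identify the current by its response to pH and a reference blocker. Do not require a reversal potential or a large current at moderate voltages. Residual leak pulls these tiny tails toward a reversal of zero, so such criteria discard genuine recordings.

1. Use strongly buffered solutions with impermeant ions, at pH 6.2 inside and 7.4 outside. These favor proton current and suppress other currents.
2. Hold at −80 mV. Every 10–15 seconds, ramp from −60 to +150 mV over two seconds. This keeps strong depolarization brief, since repeated long steps to +100 mV appear poorly tolerated.
3. Fit each sweep from −60 to −30 mV to I = aV + b, checking that this segment is linear and below threshold. Subtract the line from the whole sweep. Even a 2 GΩ seal passes about 70 pA at +145 mV, as much as the signal.
4. Read the corrected current near +145 mV, averaging two or three stable sweeps.
5. Switch the bath through pH 6.4, 6.2 and 5.7, then back. Hv1 current should shrink reversibly as its threshold rises from about −15 mV by roughly 40 mV per unit. Save step families for quantifying thresholds.
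6. Apply the compound at pH 7.4, using few concentrations if recordings are short. Report I(drug)/I(baseline) at plateau against time-matched vehicle, which accounts for rundown.
7. Finish with 200 µM ClGBI, because it washes out slowly. Expect about three quarters of the current to disappear. This alone does not prove identity.

Accept cells with stable leak and baseline, current clearly above subtraction error, and a reversible pH response. These rules are reasoned suggestions, so set numerical limits from pilot noise and drift.

On ramps, slowed or shifted gating can resemble block, so use steps whenever a cell supports them. Measure reversal in granulocytic or transfected cells to check, indirectly, whether the compound alters internal pH.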